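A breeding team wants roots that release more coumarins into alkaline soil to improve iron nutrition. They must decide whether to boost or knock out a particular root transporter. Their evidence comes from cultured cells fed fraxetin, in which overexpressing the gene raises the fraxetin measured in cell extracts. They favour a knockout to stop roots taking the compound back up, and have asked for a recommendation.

The choice depends on transport direction, which follows from conservation of the dose.

Fed fraxetin ends up free in cells (F), conjugated in cells (G), in the medium in either form (M), or lost (L). In moles, after subtracting endogenous background, the dose is A = F + G + M + L.

The cells hold C = F + G, so the difference between lines is ΔC = ΔF + ΔG. The team measured only ΔF. With rapid glycosylation, G can far exceed F, and a fall in G can outweigh a rise in F. An exporter can therefore give positive ΔF with negative ΔC.

Because C also falls when losses grow, M must be measured too. Quantify parent and glycosides against appropriate standards in both fractions of matched cultures, confirm similar recovery, (C + M)/A, and compare R = C/(C + M).

If overexpression lowers R and raises M, it promotes export, and a knockout would probably reduce the secretion they want. Higher R with lower M supports their plan. Confirm either choice in root exudates before breeding.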